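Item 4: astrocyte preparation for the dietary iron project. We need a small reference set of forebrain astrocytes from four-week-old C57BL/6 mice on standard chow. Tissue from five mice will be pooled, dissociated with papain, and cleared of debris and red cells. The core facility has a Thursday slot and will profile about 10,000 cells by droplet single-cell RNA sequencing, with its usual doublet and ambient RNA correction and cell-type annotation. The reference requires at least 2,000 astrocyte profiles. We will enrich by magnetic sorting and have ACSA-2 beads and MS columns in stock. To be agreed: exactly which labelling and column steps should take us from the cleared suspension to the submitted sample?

The requirement is 2,000 astrocytes among about 10,000 profiles, so the preparation needs roughly one usable astrocyte in five. Five forebrains should supply far more cells than the facility can load. The issue is whether any step could push their final share below that modest level.

Papain comes first and can remove surface epitopes, but ACSA-2 labelling is compatible with ordinary papain dissociation, and its target, ATP1B2, is well expressed at four weeks. Some astrocytes will be damaged or discarded with the debris. That costs yield, of which there should be plenty. Standard chow gives no reason to expect enough cellular iron to cause magnetic retention, and the red cells have already been removed.

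During labelling, microglia could capture antibody through Fc receptors, which the normal blocking step addresses. Washing then discards free beads. On the column, weakly labelled astrocytes may escape into the flow-through, while some ependymal, oligodendroglial and attached vascular cells will be retained. A cleared pool of this size should fit an MS column, and routine straining deals with clumps.

The eluate still has to survive transfer, encapsulation and quality filtering, where fragile astrocytes may fare worse than contaminants. Even so, one pass should give an astrocyte majority, leaving considerable room for that loss. Annotation will set the other cells aside. A second column or preliminary depletion would add handling for purity this reference does not require.

Use the standard single-column selection. Per ten million cells or fewer, combine 80 µL cold PBS/0.5% BSA with 10 µL FcR block for ten minutes, then add 10 µL ACSA-2 beads for fifteen, both at 4°C. Wash, resuspend in 500 µL and strain onto one equilibrated MS column. Wash with three 500 µL volumes, elute off-magnet in 1 mL, count and submit promptly in the core's buffer. This should very likely exceed 2,000 astrocytes.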